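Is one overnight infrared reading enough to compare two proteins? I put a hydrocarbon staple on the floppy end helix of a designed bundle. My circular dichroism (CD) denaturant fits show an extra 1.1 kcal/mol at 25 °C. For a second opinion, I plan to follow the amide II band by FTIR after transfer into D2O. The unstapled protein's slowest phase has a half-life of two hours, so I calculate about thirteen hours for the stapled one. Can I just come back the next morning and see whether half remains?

That reading could make you conclude that the staple did nothing, when it may have worked well locally. If the core half-life stays near two hours, only about 1% of the slow phase will remain at thirteen hours, and both samples will look fully exchanged.

You should plan for that outcome. CD sees all your helices, including the floppy one, while the slowest exchange reflects whichever structure opens last. Stapling the end helix can shift the denaturation curve with little effect on the core. The transitions blur together, and the fit credits everything to global stability. Thirteen hours is thus about the most you should hope for.

Start by checking that the helix really is labile without the staple, using simulations or NMR. If it is part of the protected core, your estimate could be right.

Then collect spectra for both proteins at the same times, closely spaced from thirty minutes to six hours. Keep the overnight reading and add one a day later. Also record the first minutes, since the stapled segment may show its larger effect in the fast phase.

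Normalize amide II to amide I, subtract a fully exchanged baseline, and fit fast and slow phases separately. Repeat until the slow rates are reproducible to around 5%. Use your CD buffer and temperature, and try a lower concentration, because concentrated infrared samples may associate.

Protection is k_intrinsic/k_observed. For the same core amides under identical conditions, intrinsic rates cancel, leaving ΔΔG = RT ln(k_unstapled/k_stapled). Apply this only to the slowest phase. It requires refolding to outpace exchange, so check that rates follow the expected pH dependence.

FTIR cannot assign residues, so confirm any local gain by proteolysis or by NMR line widths and shifts. Evidence for this behavior is limited, and the full time course is how you find out whether it applies.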